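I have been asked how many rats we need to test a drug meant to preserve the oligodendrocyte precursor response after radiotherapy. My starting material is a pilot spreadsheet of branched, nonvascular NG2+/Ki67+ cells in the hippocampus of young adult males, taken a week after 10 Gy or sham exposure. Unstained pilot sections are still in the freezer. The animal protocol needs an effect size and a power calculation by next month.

An NG2+/Ki67+ count can include dividing microglia, which may label for NG2 and remain branched in tissue with no lesion. At this dose, age and interval, I should expect about eight times as many dividing microglia as in shams. My spreadsheet may therefore overstate the precursor response, and an inflated effect would lead me to order too few rats. A drug acting only on microglia could even appear to act on precursors.

So the calculation waits until I have labeled the frozen sections for Ki67, NG2 and Iba1. Using confocal stacks at roughly 0.5 µm spacing, I will find c, the fraction of NG2+/Ki67+ cells with Iba1 around their own nucleus, separately for each group. Then corrected fold change = pooled fold change × (1 − c_irradiated)/(1 − c_sham). If c were 0.10 in shams and 0.40 after irradiation, an apparent sixfold rise would become fourfold.

I will base the sample size on the means and variances of per-rat densities of dividing, nonvascular NG2+/Iba1− cells, and write that same endpoint into the protocol.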